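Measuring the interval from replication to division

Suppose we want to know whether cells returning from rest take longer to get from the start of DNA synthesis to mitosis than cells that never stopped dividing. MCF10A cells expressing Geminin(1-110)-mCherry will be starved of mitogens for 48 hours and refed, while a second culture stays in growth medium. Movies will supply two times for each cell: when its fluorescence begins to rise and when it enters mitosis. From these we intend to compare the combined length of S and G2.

First establish, separately for each culture, when DNA synthesis becomes detectable relative to reporter onset. Onset marks APC/C-Cdh1 inactivation. In cycling cells it roughly coincides with the start of synthesis, but in the first cycle after starvation, median EdU incorporation in MCF10A becomes detectable about an hour later. Simply subtracting onset from mitosis therefore credits only the refed cells with an hour in which they show no detectable replication. That could create or conceal a modest difference. The figure is rough and the evidence for it limited, so measure your own.

1. Alongside the wells to be followed to mitosis, film extra refed and cycling wells. Use one rule for calling onset throughout.
2. While cells in the extra wells are entering S phase, end their movie with 10 μM EdU for 15 minutes.
3. Fix, stain and link each nucleus to its trace.
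4. Bin cells by time since onset, aiming for more than 50 per bin, and plot median EdU for each culture.
5. Using the same criterion, find where each curve rises clearly above background. Confirm that replicates agree.

If both curves rise at onset, the simple subtraction stands. If the refed curve lags, the first adjustment to try is adding its measured lag to that culture's onset times, so that:

Estimated interval = median of (mitosis time − onset time) − measured lag.

This is a population estimate of the time from detectable synthesis to mitosis. It does not give any single cell's S and G2 length. Nor can the subtracted time be confidently assigned to G1, since it is unknown whether replication starts late or begins on time, too slowly or in too few cells to move the median.

Where there is a lag, report the raw interval as APC/C-Cdh1 inactivation to mitosis, give the estimate beside it, and do not claim a longer S and G2 from a difference that the lag alone could cover.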